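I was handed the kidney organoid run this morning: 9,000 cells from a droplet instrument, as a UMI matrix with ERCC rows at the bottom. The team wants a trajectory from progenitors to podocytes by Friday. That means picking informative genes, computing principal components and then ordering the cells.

I should discard the ERCCs and pick genes against calculated Poisson noise. Droplet spike-ins can be far noisier than cellular transcripts, so fitting them could remove genes that define the trajectory.

With gene counts k_i and endogenous totals N_i over n cells, I'll compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Noise predicts V = M, so genes with high V/M go forward. Experience elsewhere is mixed, so I'll first verify that my low-abundance genes give ratios around one.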